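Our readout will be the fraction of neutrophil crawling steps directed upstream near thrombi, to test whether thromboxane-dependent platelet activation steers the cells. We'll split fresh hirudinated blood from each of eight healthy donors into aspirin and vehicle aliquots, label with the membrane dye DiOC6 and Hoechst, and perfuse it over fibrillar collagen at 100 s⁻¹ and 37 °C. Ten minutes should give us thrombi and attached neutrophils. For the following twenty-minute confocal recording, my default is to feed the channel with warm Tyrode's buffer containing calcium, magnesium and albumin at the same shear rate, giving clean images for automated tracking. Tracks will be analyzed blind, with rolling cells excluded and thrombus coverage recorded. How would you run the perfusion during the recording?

If thromboxane-dependent platelet activation steers neutrophils, you should see a directional bias with vehicle that changes with aspirin. If it does not, the arms should look alike. The difficulty is that they could also look alike if the relevant platelet activity had faded before you recorded it.

Washing out aspirin is harmless, because its inhibition of platelet cyclooxygenase is irreversible. The vehicle arm is more vulnerable. Thromboxane A2 has a half-life of about thirty seconds, and flow clears it and released mediators faster still, so any soluble cue needs continual renewal. Much of that comes from newly arriving platelets activating on the thrombus. Switching to Tyrode's ends that recruitment just as the recording begins. Attached platelets may keep signalling and will retain some surface ligands, but you cannot assume that this preserves the contrast for twenty minutes.

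Buffer also changes the mechanical cue. At the same 100 s⁻¹, its lower viscosity gives several times less wall shear stress than blood, which matters when the outcome is movement against flow. You could therefore get excellent tracks and a misleading null result. Blinding, excluding rolling cells and recording coverage would not reveal this, because a thrombus can stay the same size while its secretion subsides.

Keeping blood in the channel will cost some image quality. However, crawling cells lie next to the coverslip, where confocal sectioning rejects much of the background. Hoechst distinguishes them from platelets and red cells, and free-flowing leukocytes will not persist between frames.

I would keep perfusing each channel with its own labelled, hirudinated aspirin or vehicle blood at 100 s⁻¹ and 37 °C throughout the recording. Reserve enough for the full thirty minutes, and check on one preliminary run that your tracker follows the nuclei reliably under blood flow.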